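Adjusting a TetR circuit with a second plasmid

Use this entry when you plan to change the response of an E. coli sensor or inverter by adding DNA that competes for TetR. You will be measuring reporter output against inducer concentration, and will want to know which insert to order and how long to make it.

1. Choose bare operators. Repeating an intact promoter gives a weaker decoy at equal operator count.
2. Use varied 10–30 bp spacers, exclude sigma factor binding elements and finish with a terminator. Follow the whole layout, because promoter inactivation alone may not add strength.
3. Prepare several lengths, starting with 10–80 operators for an inverter at about ten plasmids per cell. Length is critical: extra sites raise sensor leak, can cut inverter sensitivity tenfold or more, and in the hundreds can flatten either response.
4. Record repeats × operators per repeat × copy number, because TetR encounters every site in the cell.
5. Include the empty backbone, which can affect growth and output unaided.
6. Fit sensors to αk + kIⁿ/(Kⁿ + Iⁿ) against inducer concentration I, to separate leak αk, amplitude k, midpoint K and steepness n. For inverters, make the numerator kKⁿ. Omit K for almost flat curves.
7. Digest after passaging and inspect single cells, because arrays are occasionally lost and noise usually rises.
8. Stock the shortest array that does the job.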